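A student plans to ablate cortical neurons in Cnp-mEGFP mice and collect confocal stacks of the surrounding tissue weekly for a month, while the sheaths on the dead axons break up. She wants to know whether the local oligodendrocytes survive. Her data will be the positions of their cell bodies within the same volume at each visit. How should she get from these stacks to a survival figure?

Match each baseline cell body to its position in the later stacks. Each surviving cell contributes one large, readily detected object, so if N were present initially and S are found again, percent survival is 100 × S / N.

Faint membrane matters when the length of a fragmented sheath is summed, because an undetected connection gets subtracted as a gap. Here both S and N count cell bodies, and sheath length enters neither term. She should use her ordinary confocal stacks and report this ratio for each week.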